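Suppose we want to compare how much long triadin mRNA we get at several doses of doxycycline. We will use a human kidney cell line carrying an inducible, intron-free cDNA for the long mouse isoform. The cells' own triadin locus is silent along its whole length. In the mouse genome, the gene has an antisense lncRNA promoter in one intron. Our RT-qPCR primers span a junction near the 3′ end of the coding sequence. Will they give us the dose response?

Yes, they will. Ask which RNAs in the tube could carry that junction. In mouse heart, a second sense RNA starts beside the intronic antisense promoter and splices onto the last exons, so primers there are not specific for the long isoform. But our construct is a cDNA. It contains neither that promoter nor the extra first exon, and the native locus contributes nothing. So keep the distal primers, include the usual control without reverse transcriptase to catch construct DNA, and run the dose series.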